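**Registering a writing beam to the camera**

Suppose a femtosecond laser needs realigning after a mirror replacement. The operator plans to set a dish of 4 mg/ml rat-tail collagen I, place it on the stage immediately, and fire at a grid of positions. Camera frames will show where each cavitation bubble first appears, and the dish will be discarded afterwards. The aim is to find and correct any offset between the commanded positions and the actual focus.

The age of such a gel matters when the laser must leave an open passage. Cell-sized channels made in it immediately after setting close with the collapse of their bubbles, so samples intended for perfusion or seeding are held hydrated for 24 hours before writing.

Here, however, the measurement is the position at which a bubble appears. That information is already in the camera frame before any channel closes, and nothing will be passed through the dish. Fresh collagen serves perfectly well, and holding it for a day would only delay the alignment.

Proceed in the ordinary way. Focus at a fixed depth within the gel and raise the dose until small bubbles form. Fire at each grid point, locate the bubble centre in the earliest frame that shows it, and subtract the commanded coordinates. Correct the beam alignment or scanner offset, then move to untouched collagen and repeat. Use the dish as soon as it has set, and finish when the positions agree within the instrument's tolerance.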